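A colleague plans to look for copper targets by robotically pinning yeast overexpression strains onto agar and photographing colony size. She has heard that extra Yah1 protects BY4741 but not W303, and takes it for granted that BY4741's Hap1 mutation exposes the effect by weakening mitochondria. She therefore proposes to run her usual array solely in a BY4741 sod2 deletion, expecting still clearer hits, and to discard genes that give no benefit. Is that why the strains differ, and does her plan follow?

She is right about the effect and about the gene responsible. Extra Yah1 protects BY4741 from copper, restoring HAP1 suppresses the protection, and W303 shows no detectable benefit.

Her account of the mechanism is plausible, but those facts do not establish it. The same pattern would be expected if Hap1 changed copper tolerance or expression enough to put the benefit outside the assay's working window. Restoring HAP1 does not distinguish between these accounts.

Her proposed host fails in either case. Without SOD2, extra ferredoxin makes BY4741 more sensitive to copper, so her array would discard a real target. Deleting the methionine sulfoxide reductases is no substitute, as that eliminates the rescue.

The plan should be revised as follows.

1. Build the array in ordinary BY4741 and in W303, keeping their antioxidant defenses. This change matters most. Other targets will not necessarily favor the host that Yah1 does, so both are useful.

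2. Express the genes from pCM190 without doxycycline, on yeast nitrogen base with 2% glucose and the required supplements. Distribute empty-vector colonies across each plate, and include YAH1 as a positive control in BY4741.

3. Find a copper nitrate dose that moderately reduces colony growth in each host. About 0.6–1.1 mM is a starting range for BY4741, to be adjusted on her agar.

4. Normalize colony sizes to copper-free plates, then compare each gene with empty vector in the same background.

5. Before rejecting a candidate, test a partial loss-of-function allele in W303 at a dose that hardly affects the parent, starting around 0.7–1 mM. Ferredoxin's role in W303 is visible this way.

6. Measure damage to the proteins that score, since a larger colony can also come from boosting a target's pathway neighbor.

She should set the sod2 strain aside and pin the two-background array.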